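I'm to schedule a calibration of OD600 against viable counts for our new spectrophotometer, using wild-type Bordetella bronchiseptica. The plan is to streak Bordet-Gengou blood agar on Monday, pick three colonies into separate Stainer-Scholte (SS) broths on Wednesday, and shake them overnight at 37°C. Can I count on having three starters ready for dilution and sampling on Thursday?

Thursday depends on cells raised on one food growing promptly on another. Earlier conditions can linger in a cell's physiology, so such a move sometimes stalls a culture. In this species, the mutant retaining only the cytochrome oxidase Cta1 fails in SS broth straight from blood agar, for unknown reasons. It looks defective unless first passaged on SS agar.

That trouble needs a strain sensitive to the transfer, however. Mine is wild type, for which blood agar into SS broth is the established route. An intermediate plate would only cost me days.

I'll keep the schedule: 48 hours on blood agar, three single-colony starters on Wednesday, and dilution to an OD600 of 0.1 on Thursday for paired readings and counts.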